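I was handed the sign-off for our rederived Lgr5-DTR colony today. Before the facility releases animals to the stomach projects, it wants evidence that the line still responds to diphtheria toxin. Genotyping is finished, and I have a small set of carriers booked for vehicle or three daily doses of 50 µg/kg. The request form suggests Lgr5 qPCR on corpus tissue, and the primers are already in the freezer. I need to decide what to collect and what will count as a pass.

I will base the verdict on whether chief cells stained for gastric intrinsic factor (GIF) disappear. If I required a fall in Lgr5, I could condemn a perfectly good colony.

The trouble is that Lgr5 responds to Wnt signaling. As chief cells die, the stroma makes more Rspo3, which seems to turn Lgr5 up in the remaining gland and isthmus cells. Three days of dosing allows enough time for this to cancel the loss completely. I therefore can't even insist on a modest drop. Could I use an in situ probe instead? No, because those survivors would light up too.

First, I'll book the dissections for 24 hours after the final dose. Markers start coming back by day three and may be normal within a week, so a delay could make the line look unresponsive.

Next, I'll stain for GIF, GSII lectin and Ki67, and count GIF+ cells in vertically sectioned glands from the same corpus region of each animal. GIF+GSII+ cells get their own column because they might be transitional or regenerating.

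For each mouse, depletion will be 1 − (GIF+ cells per gland ÷ vehicle mean). A pass means that basal GIF+ cells are nearly gone while the vehicle animals keep theirs. There is no validated threshold, so I'll start at 80–90% and settle it with a pilot.

A cell can lose a marker without dying, so I also need histology showing that chief cells are absent. More Ki67 nearby, less Gif mRNA and more Rspo3 mRNA would back that up. If the GIF+ compartment is intact, I'll investigate the dosing and the line.

The evidence for flat Lgr5 is slim, and not every lab sees the same thing. I'll run those primers alongside the counts to learn what happens in our colony.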